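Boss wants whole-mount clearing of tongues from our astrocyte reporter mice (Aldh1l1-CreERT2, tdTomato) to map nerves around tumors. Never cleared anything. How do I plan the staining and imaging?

Plan on staining the nerves with an antibody, because Aldh1l1-driven tdTomato doesn't label axons. Do expect some red along tongue nerves, since this driver can recombine in their Schwann cells, but coverage may be too incomplete for a nerve map. First check ordinary cryosections for tdTomato, SOX10 and βIII-tubulin, counting the fraction of SOX10-positive nerve cells that are red, both near the tumor and in healthy tongue. If most are, tdTomato is a useful Schwann cell channel. The sections will also reveal whether your tumor expresses βIII-tubulin. If it does, try PGP9.5 or neurofilament, though the latter misses many fine fibers.

I'd use iDISCO+, practicing on spare tongues. Perfuse with PBS and 4% PFA, postfix overnight, then halve the tongue lengthwise or cut 1 to 2 mm slabs, since muscle and epithelium slow penetration. Confirm that your antibodies tolerate methanol, then follow the published pretreatment and peroxide bleaching. Allow about a week each for primary and secondary at 37°C, starting around 1:500. Clear through methanol, dichloromethane and dibenzyl ether in a fume hood. Budget three to four weeks overall.

Put nerves in far-red, where muscle autofluorescence is lowest. The protocol quenches tdTomato, so add anti-RFP if you want the Schwann cell channel, or use CUBIC to retain native fluorescence. Mark carcinoma with cytokeratin or its own tag, remembering that normal epithelium is also keratin-positive.

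Image by light sheet with 2 to 5 µm steps, collecting 488 nm autofluorescence for anatomy, and ask the facility about solvent compatibility first. If staining stays superficial, switch to 300 to 500 µm sections on a confocal.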